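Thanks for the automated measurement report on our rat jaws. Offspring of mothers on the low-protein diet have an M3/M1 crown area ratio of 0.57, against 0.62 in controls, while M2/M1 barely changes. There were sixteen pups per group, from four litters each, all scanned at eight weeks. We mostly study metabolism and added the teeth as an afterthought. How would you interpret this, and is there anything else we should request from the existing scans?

The likeliest reading is that maternal protein restriction reduced growth of the third molar, which forms last and does much of its growing during suckling. The inhibitory cascade model, in which earlier molars restrain later ones, predicts that your 0.05 drop would come with a drop of about 0.025 in M2/M1. If your confidence interval excludes that, it favours a late effect specific to M3.

Treat this as provisional, because the diet was given to mothers, making your sample four per group. Compare litter means or fit litter as a random effect, allowing for sex.

From the existing scans, I would request:

1. Absolute lengths, widths and areas for each molar, to confirm that M3 shrank and see whether M1 changed. Report any cascade comparison for length and area separately, since crown shape varies along the row and M3 may fall below prediction by one but above it by the other.
2. A blind manual check of the outlines in two pups per litter, since small third molars are easily mismeasured automatically.
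3. Mandible length, to see whether the effect tracks general stunting.
4. Enamel and dentine volumes, if resolution allows, to distinguish thinner enamel from a smaller underlying crown.
5. M3 eruption and root stage, to detect developmental delay. Crowns are complete by eight weeks, so a small one won't catch up.

Also compare M3 size with your birth and weaning weights. If the diet continued through lactation, cross-fostering in a future cohort would separate prenatal from suckling effects.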